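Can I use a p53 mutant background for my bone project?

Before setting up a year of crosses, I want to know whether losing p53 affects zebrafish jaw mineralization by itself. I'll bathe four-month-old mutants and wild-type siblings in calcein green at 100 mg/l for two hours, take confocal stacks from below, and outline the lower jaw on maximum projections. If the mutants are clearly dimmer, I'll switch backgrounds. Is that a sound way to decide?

Best answer: That outline could make you abandon a usable line. Your bath also stains the keratinized caps of breeding tubercles, which form discs and rows on the jaw skin. Some p53 mutants have fewer stained tubercles or none, so they could look dimmer with perfectly normal bone. In adults, individual patches also go dark overnight and stain again 7–14 days later.

Stain a few four-month-old fish of each genotype, and image them from below and sideways at your bone settings. If superficial patches glow, calculate your values with and without them. Nobody has pinned down how much they add, so let that comparison tell you whether it matters. If nothing superficial glows, restain in two weeks, and skip masking only if that is negative too.

If the skin does matter, try separating it by depth first. Collect stacks from skin into bone at fixed settings, set the boundary in each using orthogonal views, and mask the epidermis before projecting. Then choose your background strain from the background-subtracted mean intensity of the same landmark-defined bone region in both genotypes.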